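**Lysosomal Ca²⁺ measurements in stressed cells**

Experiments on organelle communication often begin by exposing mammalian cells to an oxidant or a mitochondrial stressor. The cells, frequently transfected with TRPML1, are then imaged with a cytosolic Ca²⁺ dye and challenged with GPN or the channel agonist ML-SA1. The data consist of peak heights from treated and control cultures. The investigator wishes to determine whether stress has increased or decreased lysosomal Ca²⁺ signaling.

The two challenges measure different things and can move in opposite directions. GPN gives an approximate measure of store content, independent of TRPML1. The agonist peak reflects the speed of release relative to removal, and release follows the approximate relation J ∝ N × Pₒ × D, where N is channel number, Pₒ is open probability and D is driving force.

Sustained oxidation raises Pₒ, which can lower D through leakage. Whenever the fold increase in Pₒ exceeds the fold decrease in D, a smaller store yields faster release. It is therefore unsafe to predict the agonist peak from GPN, even at high expression. After about an hour of 10 μM CCCP, expect overexpressing cells to respond less to GPN and more to ML-SA1. The magnitude must be determined in each system.

1. Establish a submaximal agonist concentration. Challenge parallel coverslips with one probe each, in Ca²⁺-free solution supplemented with 1 mM EGTA.
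2. Normalize each baseline-corrected treated peak to its vehicle counterpart.
3. Compare the changes. Reduced GPN and increased agonist responses suggest tonic activation. A reduction in both indicates probable depletion, with or without sensitization. An isolated agonist reduction suggests fewer or inhibited channels.
4. Verify gating by whole-endolysosome recording, which holds luminal composition constant. Sensitization appears in basal current with overexpression and in agonist-evoked current at native levels.
5. Establish ROS dependence using 5 mM N-acetylcysteine and the oxidant-insensitive zebrafish TRPML1.1. Either should eliminate most of the added basal current, although neither is established for dye peaks. Blocking oxidant-activated channels may take extra inhibitor, such as 50 μM ML-SI3.
6. Assess lysosomal pH and acute drug action before invoking a protonophore effect.

This procedure does not measure luminal Ca²⁺, and the ER may contribute to GPN signals. Enhancement can be lost with saturating agonist or severe depletion. It is not expected for constitutively open TRPML1, or for TRPML2, TRPML3 and TPC2.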